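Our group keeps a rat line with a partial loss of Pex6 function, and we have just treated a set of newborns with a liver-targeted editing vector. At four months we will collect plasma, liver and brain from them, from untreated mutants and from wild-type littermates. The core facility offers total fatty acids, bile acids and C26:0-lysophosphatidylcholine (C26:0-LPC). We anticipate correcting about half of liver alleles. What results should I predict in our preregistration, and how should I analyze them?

A total fatty acid value is produced by hydrolyzing the sample and summing chains from every lipid class. A C26:0-LPC value comes from one minor intact species, whose level also reflects phospholipid synthesis, remodeling, breakdown, clearance and possibly supply from uncorrected tissues. The total can therefore recover while the LPC stays put, so do not predict that everything normalizes.

1. List the pool each assay measures, and whether it comes from food, the liver or the whole body.

2. Register separate predictions. C26:0-LPC should stay near untreated levels in plasma and in the liver itself. Total very-long-chain fatty acids should approach wild type in liver but remain unchanged in brain. In plasma, total C26:1 should drop substantially and total C26:0 only mildly. Dietary phytanic and pristanic acids should normalize in liver and plasma, and may fall in brain. Hepatic C27 bile acid intermediates should normalize, while mature bile acids may not separate your controls.

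3. Base efficacy on the responsive markers, and divide each liver so that all assays come from the same rats.

4. For each marker that separates age-matched controls, calculate rescue as (untreated − treated) / (untreated − wild type). Bootstrap the animals for a confidence interval. If possible, add another dose and age to distinguish slow responses from absent ones.

5. Read unchanged C26:0-LPC alongside editing, the peroxisomal membrane protein ABCD3, histology and the responsive lipids. If they recover, the LPC result does not show failed liver correction. If they also stay abnormal, suspect inadequate correction.

These expectations rest on one mouse model over about four months, so your paired measurements will test whether they hold in rats. Why the LPC persists is unknown, as is whether that persistence is permanent or harmful.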